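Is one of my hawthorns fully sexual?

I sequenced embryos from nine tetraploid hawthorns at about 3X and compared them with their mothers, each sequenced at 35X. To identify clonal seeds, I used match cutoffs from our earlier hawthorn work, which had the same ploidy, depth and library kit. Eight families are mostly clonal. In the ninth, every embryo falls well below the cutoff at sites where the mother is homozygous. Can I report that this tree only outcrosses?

First make one to three new libraries from that tree's own DNA, sequence them at 3X, and score them as though they were embryos. Leave her family unclassified until then.

Some genotypes mismatch themselves enough at low coverage that their clones appear to carry paternal alleles. Sharing ploidy, depth and kit with relatives does not rule this out. The cause and frequency are unknown, so you have to check her directly. Downsampling her deep reads would miss variation between libraries.

Plot her replicate scores beside your other controls. If they agree, keep the shared cutoffs, and sexual origin becomes a reasonable reading. If hers are lower, model her separately, setting homozygous and heterozygous cutoffs by fifth-percentile quantile regression and testing coverage as a predictor. Lower the heterozygous cutoff by any gap between the fifth percentiles of ordinary replicates and known clones.

Embryos that score like her replicates show no evidence of foreign alleles. So few libraries give only rough cutoffs, so also check seeds from that harvest by flow cytometric embryo-to-endosperm ratios.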